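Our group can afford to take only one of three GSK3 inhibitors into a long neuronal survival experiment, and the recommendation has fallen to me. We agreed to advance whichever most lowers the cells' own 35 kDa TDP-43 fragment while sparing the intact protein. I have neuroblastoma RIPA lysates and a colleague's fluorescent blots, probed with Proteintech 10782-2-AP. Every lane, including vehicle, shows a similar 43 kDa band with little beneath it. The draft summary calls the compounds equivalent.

I cannot rank reductions without a measurable baseline. Despite its overlapping immunogen, this polyclonal can overlook the endogenous fragment, so a compound that more than halves it could look inactive. I will rerun the lysates with Abcam ab57105 at 1:1,000. Since that choice has had mixed success across laboratories, I will first verify that the vehicle fragment stands well above background. Then I will rank compounds by background-subtracted fragment/loading control and fragment/full-length, each relative to vehicle, and confirm that full-length/loading control holds steady before recommending one.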